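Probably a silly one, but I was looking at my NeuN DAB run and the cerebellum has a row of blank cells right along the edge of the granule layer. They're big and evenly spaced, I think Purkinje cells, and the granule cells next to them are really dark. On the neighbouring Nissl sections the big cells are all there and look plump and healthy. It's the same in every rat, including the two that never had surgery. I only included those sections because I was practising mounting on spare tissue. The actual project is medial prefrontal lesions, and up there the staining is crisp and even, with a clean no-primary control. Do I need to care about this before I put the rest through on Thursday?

No, that's normal, and you can go ahead on Thursday. Those are Purkinje cells, which are among the few neuronal types that don't label with NeuN, whereas granule cells stain very strongly. Their healthy appearance on Nissl and the identical pattern in your unoperated rats both fit. Olfactory bulb mitral cells are another well-known exception, should you practise on those sections too.

It has no bearing on your medial prefrontal lesions, because cortical neurons label reliably, and your crisp staining and clean no-primary control show that the protocol is working. Keep the antibody dilution and DAB development time as they are, and spread lesioned and control animals across any batches so that they remain comparable.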